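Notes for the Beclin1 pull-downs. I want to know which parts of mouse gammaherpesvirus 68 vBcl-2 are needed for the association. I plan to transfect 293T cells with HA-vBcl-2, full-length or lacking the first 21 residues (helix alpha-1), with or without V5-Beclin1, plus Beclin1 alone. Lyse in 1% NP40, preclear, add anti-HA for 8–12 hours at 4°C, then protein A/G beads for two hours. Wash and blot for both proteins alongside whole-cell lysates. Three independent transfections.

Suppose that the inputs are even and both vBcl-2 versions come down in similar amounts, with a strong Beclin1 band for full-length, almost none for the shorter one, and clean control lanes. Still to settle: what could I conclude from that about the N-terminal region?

Anti-HA captures vBcl-2 through its tag, and Beclin1 comes along only if it stays associated through lysis and washing. Pairing this with a deletion tests whether the missing segment is needed, for whatever reason. In the Bcl-2 fold, the groove that holds Beclin1's BH3 helix is formed mainly by helices alpha-2 to alpha-5, while alpha-1 packs against the core away from that groove.

Even inputs and similar bait recovery would rule out poor expression or capture of the short version. Clean controls would rule out Beclin1 simply sticking to the antibody or beads.

Could removing alpha-1 just misfold the protein? That is quite possible, and recovery through a tag doesn't demonstrate a native fold. It would undermine a claim that Beclin1 touches these residues, or that they serve Beclin1 binding alone. My question, though, is which parts are needed, and a helix that keeps the groove in shape is needed just as a contact surface is. The requirement holds either way.

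If all three transfections agree, I can conclude that residues 1–21 are required for efficient association of vBcl-2 with Beclin1 in this assay. I'll word it as a requirement, without calling the region the binding site or claiming that it is sufficient. The sentence for the write-up would be: “Deleting helix alpha-1 nearly abolished co-precipitation of Beclin1, despite comparable expression and recovery of vBcl-2.”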